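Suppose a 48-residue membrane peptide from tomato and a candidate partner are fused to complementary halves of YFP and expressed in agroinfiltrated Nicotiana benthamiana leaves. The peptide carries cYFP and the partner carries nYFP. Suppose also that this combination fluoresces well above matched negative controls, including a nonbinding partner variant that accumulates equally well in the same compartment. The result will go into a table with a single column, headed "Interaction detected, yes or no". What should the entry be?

The entry can be derived from the way the light is produced.

First, neither half of YFP fluoresces alone. A signal appears when the halves meet and fold together, which requires both fusions to be made, to reach a common location and to come close there.

Second, the halves can also assemble through chance encounters, especially when crowded into one membrane. The measured brightness therefore includes background assembly as well as any assembly promoted by binding.

Third, a nonbinding variant present at the same level and in the same compartment estimates that background. Image the test and control combinations with identical settings, sample cells by the same rule, and compare them across independent infiltrations. A clear excess in the test combination supports an interaction. That excess is what has been supposed here.

Fourth, the signal can appear only where the tagged proteins travel, and a tag can change the destinations of a very small membrane protein. The complex of the viral protein P3a with P17, both tagged C-terminally, labels mitochondria and plastids when P3a carries cYFP, but only plastids when it carries nYFP. A claim about location therefore calls for both reciprocal pairings and for tags at each end of the small protein.

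Finally, ask whether an overlooked organelle could alter this particular answer. The table records only whether an interaction was detected. If another configuration revealed a second site, the answer would still be yes. If it gave no light, that would not cancel the controlled positive, since some fusion geometries keep the halves from meeting.

One properly controlled, fluorescent pairing is enough for this purpose. Record the constructs and controls in the methods, and enter "yes" without further cloning.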